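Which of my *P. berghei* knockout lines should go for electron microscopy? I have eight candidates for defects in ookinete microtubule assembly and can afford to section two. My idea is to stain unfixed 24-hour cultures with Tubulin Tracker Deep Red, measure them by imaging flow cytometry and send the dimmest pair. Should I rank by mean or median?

Neither will work reliably, since even wild-type ookinetes are nearly dark when stained intact, apparently through poor dye entry. You could be ranking background.

Pretreat every line, including wild type, for 2 minutes with 250 µg/mL lysophosphatidylcholine, wash, and then stain. Gate by P25 and shape, note the fraction that labels, and shortlist lines whose labeled cells have abnormal peripheral arrays. Some normal cells will remain unstained.

This fix has thin support and mixed results across labs, so try wild type with and without it before spending your budget.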